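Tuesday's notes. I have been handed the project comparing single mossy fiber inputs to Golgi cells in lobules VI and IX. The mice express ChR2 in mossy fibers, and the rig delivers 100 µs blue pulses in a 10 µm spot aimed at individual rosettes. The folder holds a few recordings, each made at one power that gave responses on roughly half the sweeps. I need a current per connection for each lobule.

Can I just average those successes? That would work with an electrode, which sends a full spike into a resting terminal. Here I am depolarizing the terminal itself. Weak photocurrent may do that so slowly that less calcium enters and only about one vesicle is released. Those successes could be late, jittery and only around 40% of the real unitary size. I need a recruitment curve for every rosette.

1. I will find an isolated responsive spot and step up the energy (power × duration) from below threshold, taking 80–100 sweeps per level.

2. I will search at least 10 ms after each pulse so that I catch small, late events. Failure rate, success amplitude, latency and jitter (the SD of latency) each get their own plot.

3. I will fit a sigmoid to mean response against energy and divide energies by the half-recruitment value to compare sites. That value can differ twentyfold, so I cannot reuse a setting.

4. I will pick the lowest energy where success amplitude and failure rate are both flat, with latency around 1–2 ms and jitter around 0.1–0.2 ms. Some failures may persist. This choice matters most, because only plateau successes go into the lobule comparison.

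5. I will rely on the small spot for isolation. At working energy, I will move it in 2 µm steps and expect to lose the response within about one diameter. Early amplitude growth need not mean another fiber, but a step after the plateau would worry me. Excess light just widens the activated area once the center saturates.

6. I will compare amplitudes with electrical responses and miniatures, and confirm that TTX abolishes the light response. Block alone does not prove normal release.

The evidence is thin, labs disagree, and the mechanism is inferred. My own curves will tell me whether threshold events really are undersized on this rig.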